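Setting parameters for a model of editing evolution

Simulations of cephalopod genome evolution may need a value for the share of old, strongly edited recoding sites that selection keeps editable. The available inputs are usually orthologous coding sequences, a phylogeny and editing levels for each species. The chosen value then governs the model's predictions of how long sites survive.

This parameter should come from missing substitutions. Subtracting restorative sites gives no valid estimate, because an amino acid's earlier presence demonstrates tolerance without showing that it is now preferred.

Begin with a null model in which each site simply favours A or G. Infer ancestral editing without the descendant under examination. Let N and S denote nonsynonymous and synonymous counts above 10% editing, and Nw and Sw those under 5%. Provided weak sites favour A and selection removes stronger unwanted editing at least as effectively, the A class cannot exceed NA = S × Nw/Sw.

With background nonsynonymous and synonymous A-to-G rates RN and RS, the minimum expected replacement count is NA × RN + (N − NA) × RS. Simulate it with uncertainty in rates and counts. If observations fall short, withdraw a never-substituting portion of N until the median agrees. That portion estimates the parameter for this path, and does not extend to weak or species-specific sites.

Research groups still differ on whether replacement is suppressed at all. Recalculate under alternative species panels and ancestral editing rules, one change at a time, and carry the whole range into the model.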